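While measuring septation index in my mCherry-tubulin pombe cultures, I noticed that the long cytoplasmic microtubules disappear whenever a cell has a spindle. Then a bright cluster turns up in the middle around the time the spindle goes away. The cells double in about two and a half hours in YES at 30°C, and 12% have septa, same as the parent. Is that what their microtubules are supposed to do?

Yes, that's exactly what pombe microtubules should do. The cytoplasmic bundles disassemble as cells enter mitosis, freeing tubulin for the spindle inside the nucleus. The bright central cluster is the post-anaphase array, nucleated from the equatorial microtubule organizing centre at the division site as the spindle breaks down. It helps hold the contractile ring in place before the daughters rebuild their interphase bundles.

Your doubling time and 12% septation are normal too, and they match the parent, so carry on using the strain.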